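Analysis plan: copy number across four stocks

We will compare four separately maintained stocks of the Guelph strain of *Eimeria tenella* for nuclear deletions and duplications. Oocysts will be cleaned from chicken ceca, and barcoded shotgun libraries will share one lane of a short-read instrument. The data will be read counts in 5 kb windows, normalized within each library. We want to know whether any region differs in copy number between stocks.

The main provision of this plan is to age every preparation for about five weeks before extraction. Window counts depend on parasite reads, which can be scarce in fresh cecal material despite an ample DNA yield. Extracting at the end of sporulation can forfeit about 90% of the five-week depth, making sparse windows hard to distinguish from deletions. Pooling equal library masses would not correct this.

1. Each cleaned preparation will be suspended in 2% w/v potassium dichromate and agitated at 21 °C.
2. Extraction will be scheduled near day 35. If a deadline intervenes, we will use about day 16 and expect roughly two-thirds as much depth.
3. We will wash away the dichromate, disrupt the oocysts with 0.5 mm glass beads in three 30-second bursts at 6000 rpm, and purify the DNA. These settings are serviceable, with no demonstrated advantage over other methods.
4. The read order will allow for a majority of reads failing to map. We will report nuclear depth for each library before comparing windows, since consistency between batches is not established.

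The gain is known for this strain and source, but the reason it continues after sporulation is open. Residual host and bacterial DNA might degrade, or the oocysts might become easier to rupture. We will not assume that extra purification or harsher lysis can stand in for storage.

Any request to sequence sooner will require a readiness test. We will bleach one of two equal sporulated aliquots, wash and bead-beat both, and count genomes by qPCR of a single-copy nuclear gene. Genomes multiplied by 0.06 pg, divided by total DNA mass in the same volume, gives the parasite fraction. If either extract is mostly parasite, that stock can be prepared the same way immediately. All other stocks will complete the five weeks.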